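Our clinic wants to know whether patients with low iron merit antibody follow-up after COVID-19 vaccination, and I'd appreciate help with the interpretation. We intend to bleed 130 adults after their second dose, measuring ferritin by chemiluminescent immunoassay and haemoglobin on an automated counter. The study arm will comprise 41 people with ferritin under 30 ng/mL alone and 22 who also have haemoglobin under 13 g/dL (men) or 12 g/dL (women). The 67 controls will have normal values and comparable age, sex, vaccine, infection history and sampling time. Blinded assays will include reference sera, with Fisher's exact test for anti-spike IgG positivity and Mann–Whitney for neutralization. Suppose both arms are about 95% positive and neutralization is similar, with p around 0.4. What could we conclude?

I'll begin with what the assays respond to. IgG positivity records whether spike-binding antibody clears a threshold, so at 95% it could conceal a difference in amount. Neutralization, provided it is titrated within range, responds to the quantity and quality of blocking antibody and covers that gap. If iron deficiency seriously impaired the response, I would expect lower titres even with positivity preserved. If it had no effect, I would expect just the results described.

Could something else supply the signal? Infection also generates these antibodies, and unrecognized infections could soften a difference. However, the arms are comparable in infection history and timing, and nothing here suggests enough hidden infection to erase a large deficit. For deciding on follow-up, the antibody patients actually have is also what matters, whatever its source.

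I also wonder whether the 41 milder cases could hide an effect confined to the 22 with anaemia. A fourfold reduction in those 22 would lower the pooled geometric mean about 1.6-fold, which would probably be visible, assuming a typical spread of titres. A twofold reduction would lower it only about 1.3-fold and could be missed. But 95% positivity means only about three negatives in the entire study arm, so widespread failure to respond cannot be hiding among the anaemic participants. Dilution limits what I can say about modest subgroup effects, and plotting those 22 separately is an easy check.

I would conclude that low iron, as represented in this clinic sample, shows no detectable association with poorer seropositivity or neutralization after two doses, and that the results give no reason for routine antibody follow-up on that basis alone. I would report the titre ratio with its confidence interval, since p around 0.4 does not prove equivalence, and would not extend the conclusion to severe anaemia or long-term durability. The iron deficiency still merits investigation and treatment in its own right.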